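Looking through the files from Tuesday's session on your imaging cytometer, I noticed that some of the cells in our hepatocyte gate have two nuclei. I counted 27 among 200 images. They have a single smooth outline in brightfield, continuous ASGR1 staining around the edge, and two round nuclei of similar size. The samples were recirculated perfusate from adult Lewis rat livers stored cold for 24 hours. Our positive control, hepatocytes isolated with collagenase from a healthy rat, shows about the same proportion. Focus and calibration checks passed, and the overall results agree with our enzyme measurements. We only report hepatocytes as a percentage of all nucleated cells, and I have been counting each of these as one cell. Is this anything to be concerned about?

No, this is normal. Adult rat livers contain plenty of binucleate hepatocytes, and your 27 in 200, or 13.5%, is an ordinary proportion. A single smooth outline with continuous ASGR1 around two matching nuclei is just how they look, whereas doublets usually show a waist or a membrane between the nuclei. The similar proportion in your healthy control supports that.

Keep counting each as one cell, which is correct for a percentage of nucleated cells. A line in the methods saying that binucleate hepatocytes were counted as single cells is all you need.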